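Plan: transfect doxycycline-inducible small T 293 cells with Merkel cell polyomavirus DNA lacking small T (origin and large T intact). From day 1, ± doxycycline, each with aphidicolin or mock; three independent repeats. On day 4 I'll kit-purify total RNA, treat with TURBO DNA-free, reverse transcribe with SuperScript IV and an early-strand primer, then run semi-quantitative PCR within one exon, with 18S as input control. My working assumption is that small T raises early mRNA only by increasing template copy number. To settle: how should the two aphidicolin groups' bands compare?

Let's start with the templates. Both aphidicolin groups receive the same DNA and are treated identically until day 1. Aphidicolin then inhibits the host polymerases that copy the viral genome, so inducing small T should no longer increase copy number.

Now suppose we get the wrong answer with perfectly even 18S bands. Working backwards, we reach the DNase step. Our single-exon PCR cannot distinguish cDNA from transfected DNA, so carryover could give matching bands whatever the mRNA does. To hide a severalfold increase, though, surviving DNA would have to rival or exceed the cDNA. After RNA purification and TURBO digestion, a trace is likelier than a dominant signal. Because unreplicated genomes may yield little RNA, we should confirm that with no-RT reactions at the same cycle number.

Could we instead get a false difference? Small T and large T share their first exon, so primers there might detect the induced transgene. That requires the amplicon to lie within the small T construct, which a sequence check settles. An amplicon in large T's second exon avoids it.

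So, on our assumption, the two aphidicolin bands should be about equal relative to 18S, provided we stop before the PCR plateaus, while doxycycline should strengthen the band in the mock pair. If doxycycline reproducibly strengthens it with replication blocked, copy number is not the whole explanation, and small T is also increasing early RNA production or stability.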